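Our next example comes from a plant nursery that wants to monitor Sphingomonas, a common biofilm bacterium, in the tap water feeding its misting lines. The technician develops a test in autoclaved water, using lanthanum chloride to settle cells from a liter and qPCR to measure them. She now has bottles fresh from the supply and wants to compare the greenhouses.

Notice that her development water was autoclaved and her samples are not. That difference can abolish enrichment, and adjusting pH between 7 and 9 won't restore it. She should dissolve 1.68 grams of sodium bicarbonate per liter, making 20 millimolar, before adding lanthanum to 0.2 millimolar. The improvement depends on the species, and evidence is thin, so she must spike fresh water with Sphingomonas and assay both layers. If the bottom tenth holds only a tenth of the target DNA, nothing was concentrated. She wants more than sixty percent there.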